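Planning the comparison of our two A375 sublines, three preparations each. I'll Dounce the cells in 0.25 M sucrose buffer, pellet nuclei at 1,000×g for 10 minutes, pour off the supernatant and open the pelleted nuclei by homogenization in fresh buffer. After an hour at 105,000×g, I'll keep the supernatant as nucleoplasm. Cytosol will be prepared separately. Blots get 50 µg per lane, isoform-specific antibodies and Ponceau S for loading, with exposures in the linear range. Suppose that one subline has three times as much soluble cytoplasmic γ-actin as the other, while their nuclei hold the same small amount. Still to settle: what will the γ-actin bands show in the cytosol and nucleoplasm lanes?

This style of fractionation comes from soft tissue such as liver, where cells break readily and release fairly clean nuclei, which are then normally washed or passed through dense sucrose. Cultured A375 cells resist Douncing in isotonic sucrose, and their actin-rich cytoskeleton tends to stay attached to nuclei. Your unwashed pellet will therefore contain trapped cytosol, cytoplasmic remnants and intact cells. The second homogenization releases their soluble actin, which stays in the 105,000×g supernatant.

Would that be enough to matter? With so little actin in the nuclei, even a few percent of the cytoplasmic pool could rival or exceed it. Nuclei also release little soluble protein in this buffer, so cytosol could make up much of your 50 µg. Ponceau will look even regardless.

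Expect about a threefold difference in the cytosol lanes, and also a stronger “nucleoplasm” band in the same subline, potentially approaching threefold, despite equal nuclear contents. To compare the nuclei themselves, use hypotonic or mild detergent lysis, check breakage microscopically, and wash them through a sucrose cushion. Blot for tubulin or LDH against a cytosol dilution series, and confirm by imaging, since washing can also lose soluble nuclear actin.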